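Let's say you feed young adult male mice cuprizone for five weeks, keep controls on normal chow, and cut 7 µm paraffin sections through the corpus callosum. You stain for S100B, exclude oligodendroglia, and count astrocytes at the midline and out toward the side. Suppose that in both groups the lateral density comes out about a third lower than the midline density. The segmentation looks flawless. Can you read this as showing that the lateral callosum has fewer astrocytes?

You can't, because the stain alone could produce that difference. In this kind of tissue, S100B labels nearly all GFAP-positive cells at the midline but can miss a third or more of them laterally. It does so in untreated mice and during demyelination, so seeing the same pattern in your controls is no reassurance. We don't know whether those cells are a separate subpopulation, are too faintly stained, or are GFAP processes credited to the wrong nucleus.

Notice that flawless segmentation only tells you that you found the labeled cells. Your first question about a marker should be how much of the population it covers in that exact place and condition.

So stain neighboring sections for GFAP at 1:200, and count the same fixed midline and lateral positions separately. Call the results GFAP-positive cells, since we haven't established that GFAP finds every astrocyte there either. Don't just add back a third, because your antibody and processing might give a different gap. Hold off on the regional claim until you have the GFAP counts.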